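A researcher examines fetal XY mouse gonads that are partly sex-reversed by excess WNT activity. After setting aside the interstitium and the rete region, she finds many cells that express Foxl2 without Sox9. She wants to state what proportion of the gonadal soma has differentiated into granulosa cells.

Here the reversal is partial and driven by WNT.

Why does that matter? In such gonads, supporting-like cells can expand, express Foxl2 and apparently extend past the rete, inflating her count.

What should she change? She should co-stain Pax8, thresholding at negative-control background because the feminised cells express it weakly. She then divides Foxl2-positive cells lacking Sox9 and Pax8 by all gonadal somatic cells.

Is that proportion definitive? No, the approach is unvalidated and no known marker cleanly distinguishes these types. She needs whole-transcriptome profiles of single cells to confirm it.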